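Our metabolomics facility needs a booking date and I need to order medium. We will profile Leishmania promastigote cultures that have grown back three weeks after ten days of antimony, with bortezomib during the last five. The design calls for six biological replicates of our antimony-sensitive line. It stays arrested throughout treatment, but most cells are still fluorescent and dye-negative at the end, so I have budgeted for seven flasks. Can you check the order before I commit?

Seven flasks will probably leave you short. Arrested cells can stay fluorescent and exclude dye without ever dividing again. Before booking, pilot this exact regimen with antimony-only controls, and estimate p as the fraction of independent cultures regrown by three weeks. Then buy medium for n flasks, where P[Binomial(n, p) ≥ 6] is at least 0.9. If you must order today, assume that only about a quarter recover, which means 35 flasks. That rate is thinly supported, so also price a lower one: p = 0.20 requires 45.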